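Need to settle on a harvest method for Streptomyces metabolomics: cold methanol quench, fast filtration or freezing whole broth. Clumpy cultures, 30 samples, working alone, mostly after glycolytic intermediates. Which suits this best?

Fast filtration suits this best. Mycelial clumps filter well, whereas cold methanol quenching can leak metabolites, and whole broth brings salts and extracellular compounds that interfere with sugar phosphate measurements.

1. Prepare tubes containing 2 to 5 mL of 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid at minus 20 °C. The acid helps stop enzymes quickly. Add labelled internal standards if available.
2. Draw 2 to 5 mL of swirling culture with a wide-bore tip and vacuum filter it on 0.45 µm nylon.
3. Plunge the filter straight into solvent, aiming for 10 to 15 seconds overall, since these intermediates turn over in seconds. Rinse only if the medium is rich or salty, using warm minimal medium containing the same carbon source.
4. Bead-beat cold, neutralise with ammonium bicarbonate, spin and store the supernatant at minus 80 °C.
5. Normalise to protein in each extracted pellet, because clumps make equal volumes unreliable.

Working alone, harvest one flask every three minutes or so in random order, leaving the others shaking. Practise on a spare culture first, looking for an adenylate energy charge of around 0.8 or higher in growing cells.

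If filters clog, halve the volume. If that is still too slow, freeze whole broth in liquid nitrogen and subtract a matched filtrate, accepting noisier data.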